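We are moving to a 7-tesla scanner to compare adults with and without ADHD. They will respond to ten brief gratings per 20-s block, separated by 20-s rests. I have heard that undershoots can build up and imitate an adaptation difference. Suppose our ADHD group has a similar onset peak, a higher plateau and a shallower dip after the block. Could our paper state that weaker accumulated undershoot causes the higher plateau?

That pattern would justify "may contribute to," but not "causes." You can say outright that, in a linear model with your timing, weaker undershoots subtract less from later responses and raise the plateau with little change at onset. The odds are good that this plays a part in some real group differences. But undershoots can differ without an evident plateau gap, and altered adaptation can be present alongside them.

Reference each timecourse to its mean at −4, −2 and 0 s from block onset. Report percent change at 4–6, 12–20 and 26–30 s with confidence intervals, after checking those windows on the pooled curve. Then try the plateau comparison in subgroups matched on the last window. A gap that stays, with onsets still similar, most likely involves some adaptation difference.

If it narrows, measure responses to widely spaced gratings, sum the group undershoot difference over your ten stimulus times, and see whether that predicts the plateau gap. Until you have that result, describe the three responses and present undershoot as a candidate contributor.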